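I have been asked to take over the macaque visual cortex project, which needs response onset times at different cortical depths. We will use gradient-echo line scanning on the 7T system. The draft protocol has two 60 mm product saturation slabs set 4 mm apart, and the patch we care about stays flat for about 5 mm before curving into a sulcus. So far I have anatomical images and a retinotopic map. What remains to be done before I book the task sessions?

I don't yet know how wide this line is. A slab's transition spans roughly its thickness divided by the pulse's time-bandwidth product, so tissue well under the drawn slabs may still contribute. The sulcal wall would then blend into my layers.

I'll turn phase encoding on, keep the functional timing, and collect one image without saturation. Then I'll try gaps from +5 mm downward, letting the slabs overlap only if the centre stays bright enough. From about ten averaged cross-line profiles, I'll get the half-maximum width, the surviving centre signal, and the fraction of signal outside both that width and my patch. I want the tightest line with usable temporal SNR.

I can't borrow someone else's gap. In humans, +4 mm yields around 7–9 mm on some scanners, while others need overlap to match that, and a monkey's head may behave differently again.

If the centre fades before the line fits my patch, I'll request pulse programming. Two thin, sharp bands backed by two thick ones can reach about 4 mm. I'll image that profile too.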